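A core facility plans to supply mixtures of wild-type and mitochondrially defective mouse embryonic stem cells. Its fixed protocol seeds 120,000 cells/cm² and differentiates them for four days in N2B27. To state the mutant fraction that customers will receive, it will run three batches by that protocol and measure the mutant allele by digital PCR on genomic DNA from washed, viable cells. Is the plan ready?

Fluorescent labels can fade during differentiation, but counting alleles avoids that worry.

The subtler feature is that many cells share a limited food supply. When one ingredient runs short, a process can stall and be judged inherently weak. Here, wild-type cells appear to kill defective neighbours by increasing their proline uptake, which represses a protective stress response. Crowding probably exhausts proline and can spare the mutants.

That would mislead anyone asking how vulnerable the mutants are. The facility, however, asks only what its protocol delivers, and any protection will be equally present in the customers' batches.

Elimination tends to be strongest at low density, although laboratories disagree, so anyone making claims about fitness should check across densities. For this question, keep 120,000 cells/cm² and the usual feeding, run the three batches, and report the mean mutant fraction and its spread.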